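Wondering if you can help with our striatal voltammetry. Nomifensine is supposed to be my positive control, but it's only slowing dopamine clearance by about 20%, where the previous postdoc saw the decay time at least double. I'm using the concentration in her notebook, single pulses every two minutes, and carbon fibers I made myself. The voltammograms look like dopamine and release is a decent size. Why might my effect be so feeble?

My best bet is that your electrodes respond too slowly. Dopamine adsorbs to carbon, and a poorly sealed or heavily oxidized fiber adds its own tail, so the decay can reflect the electrode more than uptake while the voltammogram still looks fine. Compare your predrug traces with the postdoc's, using the same analysis. In dorsal striatal slices, a single-pulse signal should be mostly gone within about a second. If yours are already broader, try fresh fibers with good seals and 50 to 100 µm exposed, and match her waveform and filtering. A dopamine step in a flow cell will test response time directly.

If your baseline decay matches hers, suspect drug exposure. Nomifensine can need 20 to 30 minutes to plateau, and longer with slow flow or a deep electrode. Plot decay against time and keep going until it levels off, allowing for tubing dead volume. Make fresh stock too, checking whether you have free base or maleate and that it dissolves fully, using DMSO if needed. Around 1 to 10 µM is usual, which gives you a check on the notebook.

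The other candidate is the recording site or conditions. Uptake is slower in the accumbens, particularly the shell, and in a cool bath, so blockade can look less striking. Record in dorsolateral striatum at about 32 °C, with the tip 50 to 100 µm deep. Also make sure that your acquisition window captures the whole tail, since truncating it underestimates the slowing.

For the next attempt, use a fiber with a fast baseline decay, collect five stable responses, and apply fresh 10 µM nomifensine for 40 minutes. Borrow a proven electrode if you can. If the effect remains small, try 10 µM cocaine, if available, on a fresh slice. A large effect points to your nomifensine, while another weak one points to the electrode or perfusion. GBR 12909 also works, but equilibrates much more slowly.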